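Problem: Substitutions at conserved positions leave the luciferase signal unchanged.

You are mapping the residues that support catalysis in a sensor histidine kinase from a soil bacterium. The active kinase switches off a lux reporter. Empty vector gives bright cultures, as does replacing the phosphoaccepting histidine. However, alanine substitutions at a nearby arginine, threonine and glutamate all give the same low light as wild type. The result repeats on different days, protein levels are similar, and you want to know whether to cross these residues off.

Possible cause: The residues may be dispensable, or the mutants may retain just enough activity for complete repression. Light output cannot separate these cases, however often you repeat the readings or the blot.

Remedy: Keep all three open until you have measured their autophosphorylation. Purify the variants, wild type and the histidine-to-alanine control. If the protein has a receiver domain, replace its phosphoaccepting aspartate with alanine throughout. Add [γ-32P]ATP to equal amounts of protein and stop samples within the wild-type linear range. After SDS-PAGE, divide background-subtracted autoradiograph signal by Coomassie signal and plot it against time. Relative activity is the mutant slope over the wild-type slope, from at least three runs.

Interpretation: Set a threshold outside the spread of wild-type preparations, with 50% as an arbitrary starting value. A confidence interval wholly below it identifies an important residue whose defect the cells concealed. One wholly above it lets you cross the residue off for these conditions. Anything else is unresolved.

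Further checks: Test weak variants for aggregation by size-exclusion chromatography. If a variant represses in cells but shows no labeling, suspect purification damage or poor assay sensitivity.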